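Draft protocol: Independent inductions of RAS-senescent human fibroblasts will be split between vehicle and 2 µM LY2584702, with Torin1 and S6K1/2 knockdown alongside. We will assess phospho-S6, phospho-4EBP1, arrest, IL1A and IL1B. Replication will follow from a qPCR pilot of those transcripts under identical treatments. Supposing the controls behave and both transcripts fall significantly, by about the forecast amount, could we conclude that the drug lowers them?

Comments: A forecast effect sits beside a marker of drug activity. That pairing misleads when the marker is used to justify importing an effect from a different intervention.

In these cells, importing one would inflate expectations. For unknown reasons, losing either S6 kinase lowers cytokines while largely preserving phospho-S6, whereas LY2584702 suppresses phospho-S6 and only nudges the transcripts down.

This forecast, though, comes from the same compound, cells and endpoints, and the claim rests on measuring those endpoints directly. The conclusion would stand, so proceed as drafted.

1. Calculate replication from the pilot's effect and paired variability.
2. Test the paired ΔCt differences at two-sided α = 0.025 per gene.
3. Report each reduction, with its confidence interval, as the drug's effect.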